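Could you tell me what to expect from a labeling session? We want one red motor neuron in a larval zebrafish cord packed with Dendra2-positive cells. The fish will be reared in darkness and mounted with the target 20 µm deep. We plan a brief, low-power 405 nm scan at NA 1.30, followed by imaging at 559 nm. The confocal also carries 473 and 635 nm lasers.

Stray conversion by room light is a common concern, but dark rearing takes care of it.

I would look instead at what lies along the beam. Focusing makes light brightest in one plane, but the same light passes through the planes on either side and can alter responsive material there. In your cord, that material is the neighboring neurons. Expect a converted zone roughly 12 µm tall, with red cells above or below your target even at low power. A single optical section could still persuade you that you had marked only one.

Your other lasers can narrow this to about 4 µm at that depth, without any beam-separating hardware. The method is primed conversion, and it probably confines the reaction because the protein must receive both colors. Set 473 nm to 2–4 µW at the sample and 635 nm about 500 times higher. Scan them simultaneously at 2 µs per pixel over a 4–5 µm circle within the soma, checking the red between bouts. Those widths are gel values, so take a z-stack and confirm from the side that the motor neuron alone is red.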